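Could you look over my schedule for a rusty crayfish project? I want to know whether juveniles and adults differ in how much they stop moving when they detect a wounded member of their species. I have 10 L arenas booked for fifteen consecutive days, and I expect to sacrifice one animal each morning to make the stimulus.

Wound rinse from northern crayfish stays active for about a month frozen, so fifteen donors may add needless deaths and daily variation. Freezing has had uneven success elsewhere, and your species differs, so first compare fresh rinse, thawed rinse and water at your working dilution.

If both rinses suppress movement similarly, pool filtered cut-surface rinse from three humanely killed donors, collecting 100 mL apiece. Freeze single-day tubes at −20°C straight away. Each morning, dilute one thawed tube tenfold and give 20 mL per arena within 3.5 hours, keeping water controls throughout.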